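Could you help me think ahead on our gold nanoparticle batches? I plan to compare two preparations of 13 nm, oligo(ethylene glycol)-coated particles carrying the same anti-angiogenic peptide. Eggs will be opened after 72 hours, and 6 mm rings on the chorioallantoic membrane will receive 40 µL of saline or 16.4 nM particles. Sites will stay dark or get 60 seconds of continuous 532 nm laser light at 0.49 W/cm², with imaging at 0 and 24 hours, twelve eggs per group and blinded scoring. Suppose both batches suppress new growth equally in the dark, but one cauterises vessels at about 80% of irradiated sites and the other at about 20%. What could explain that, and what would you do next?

Blood absorbs 532 nm light well, so I would first ask whether the laser could cauterise unaided. At 0.49 W/cm², a 100 µm vessel absorbs roughly 5 mW per centimetre of length and sheds heat readily, warming by around a degree or less. Coagulation needs far more, and blood absorption would be common to both batches anyway. Your irradiated saline sites will check this.

The gold is a much stronger heat source. Your drop is about 1.4 mm deep and should absorb roughly two thirds of the 0.14 W falling on the ring. Allowing for conduction, I estimate a rise of roughly 10 to 20°C. That puts the tissue near its injury threshold, where a few degrees can turn occasional cautery into frequent cautery. Equal suppression in the dark doesn't establish equal heating, because it reports peptide activity, possibly at saturation. Even a 10% difference in core diameter changes gold per particle by about 30%.

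The saline and surfaces could matter too. An incompletely coated batch may aggregate in salt or membrane fluid, shifting absorption towards the red, settling onto the tissue or sticking to tubes and rings. A sound ethylene glycol layer should resist this, but coverage can vary between preparations while leaving enough active peptide.

The likeliest explanation is that the batches deliver different amounts of heat, through gold content, core size or aggregation, despite similar peptide activity. I would compare their spectra and hydrodynamic sizes in the dosing saline and after contact with egg fluid, measure gold content and core size, and record heating of 40 µL drops under your laser. Then match absorbance at 532 nm and repeat with batches interleaved, keeping egg temperature and delay before irradiation constant. If the gap closes, use absorbance and heating as batch release criteria. If it persists despite equal heating in drops, examine where the gold deposits on the membrane.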